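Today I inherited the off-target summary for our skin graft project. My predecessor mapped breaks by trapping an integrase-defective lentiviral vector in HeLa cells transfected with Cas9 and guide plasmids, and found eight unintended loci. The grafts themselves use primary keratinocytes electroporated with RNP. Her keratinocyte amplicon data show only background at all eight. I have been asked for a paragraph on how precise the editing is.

My instinct is to call HeLa the worst case. But vector trapping, like oligo tagging, can overlook uncommon breaks, and keratinocytes given RNP may favor different sites. I could have eight true negatives and still be missing edits.

I need a genome-wide homology search first, tolerating three mismatches within the PAM-proximal 19 bases. I'll pool every prediction with her eight, regardless of HeLa results, and deep-sequence them all in graft-protocol keratinocytes beside same-donor controls. I have little evidence on how likely a miss is. Until those reads arrive, my paragraph covers eight loci only.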